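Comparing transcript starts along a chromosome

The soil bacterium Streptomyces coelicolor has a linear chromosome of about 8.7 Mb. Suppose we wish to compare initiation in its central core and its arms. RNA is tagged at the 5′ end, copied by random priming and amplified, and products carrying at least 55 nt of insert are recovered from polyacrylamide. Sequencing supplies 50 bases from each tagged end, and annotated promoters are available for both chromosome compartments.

The 55-nt minimum has been inferred from gel mobility alone. Much shorter inserts can accompany the selected band, for reasons that are not established, and as many as half the reads may continue into adapter. An end-to-end aligner rejects most such reads, making regions rich in short products appear quiet.

The analysis therefore starts with a plot of adapter positions in the raw data. An undocumented adapter can be recognized as a recurring sequence after genome-matching prefixes. Recovery is unnecessary only when adapter is uncommon and nearly all reads map intact.

Next, remove adapter from the 3′ side only, note each insert's length, and align all reads end-to-end, whether trimmed or not. Test those that fail for exact 5′ matches, reducing the prefix one nucleotide per round and withdrawing reads as they match.

A prefix of k bases occurs by accident about 2G/4^k times in a genome of G bases. For this chromosome, that means once at 12 nt and 0.004 times at 16 nt. Take 16 nt as an initial cutoff, refine it with shuffled reads, and report shorter matches as provisional.

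Score each read's first base on its strand, dividing its count equally among tied locations, and also retain unique-only scores. Maintain three classes: full-length reads, short inserts followed by adapter, and other recovered prefixes, which may reflect sequencing errors or mispriming. The rise in mapped reads should agree with the number of adapter-containing reads long enough to place, and recovered ends should coincide with established starts.

Finally, compare core promoters, arm promoters and non-promoter controls at every length:

Enrichment = (reads in the regions / all mapped reads of that length) / (total region length / G).

Uniform coverage yields 1. Confirm differences with uniquely placed reads, accepting short ones only with adapter. Separating lengths matters because a region can supply many short inserts and hardly any long ones. Abortive transcription is one possible cause, but a randomly primed insert can be shorter than its RNA, so length alone cannot prove it.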